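An assay that depends on one small feature can report nothing while its intended target is present. After the enzyme PNGase F removes a protein's sugars, an antibody binding across an attachment site may stop detecting it, possibly because that site is chemically changed. A total-protein stain still shows the band.

Similarly, PCR can reveal papillomavirus integration through the break it makes in viral DNA, but only if the break interrupts the amplified stretch. Viruses broken elsewhere are scored as intact. In each case, finding what was missed takes a different point of recognition.

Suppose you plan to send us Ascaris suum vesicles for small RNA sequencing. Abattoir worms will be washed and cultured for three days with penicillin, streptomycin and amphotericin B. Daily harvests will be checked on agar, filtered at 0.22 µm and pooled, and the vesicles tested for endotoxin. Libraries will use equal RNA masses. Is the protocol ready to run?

Both contamination checks sample only part of the bacterial world, leaving the remainder unreported. Mycoplasma lack the lipopolysaccharide that one requires, much as the altered protein may lack its antibody site. They also generally fall outside routine agar's coverage, like a break beyond the amplified stretch. They can survive your washes and drugs and co-purify with vesicles, so their RNA could inflate your yield and consume sequencing reads.

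Please amend the protocol first. A second detector will expose contaminated material but cannot clean it, and vesicle purification cannot be trusted to do so. Include ciprofloxacin at 10 µg/mL in the washes and 5 µg/mL for the entire culture. Screen each day's medium by mycoplasma PCR before pooling, and submit only material that passes this and plating.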